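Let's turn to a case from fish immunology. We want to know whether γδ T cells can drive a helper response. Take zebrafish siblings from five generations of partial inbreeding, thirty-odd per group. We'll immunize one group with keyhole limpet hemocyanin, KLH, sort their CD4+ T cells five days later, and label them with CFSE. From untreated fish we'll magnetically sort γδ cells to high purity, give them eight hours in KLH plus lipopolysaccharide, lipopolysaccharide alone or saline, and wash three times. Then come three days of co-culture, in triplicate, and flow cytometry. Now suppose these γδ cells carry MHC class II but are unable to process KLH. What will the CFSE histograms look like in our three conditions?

Let's start with what makes CFSE move. Each division halves the dye, and our primed CD4+ cells need KLH peptides on MHC class II to be restimulated. If the γδ cells cannot process KLH, their class II carries no such peptides, however much protein we offer.

Could the T cells divide anyway? Our fish aren't genetically identical, so some may recognize foreign MHC on the γδ cells. Five generations of partial inbreeding reduces that mismatch without guaranteeing its removal. But alloreactive cells are a minority, and three days allows few divisions, so we'd expect a modest background. More importantly, the same donor pool supplies every condition. LPS might increase that background, but it would do so in both LPS conditions, so it cannot mimic a KLH-specific effect.

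We might also worry about contaminating presenting cells processing KLH. That would take appreciable numbers surviving the γδ sort, or enough free KLH surviving three washes to load cells in the CD4 preparation. With high purity and thorough washing, either contribution should be small.

So we draw three much the same histograms, each with a dominant bright, undivided peak and a small dimmer tail from alloreactivity and cells already activated in the immunized fish. The two LPS conditions may have slightly larger tails than saline. KLH plus LPS should overlay LPS alone, with no additional ladder of division peaks.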